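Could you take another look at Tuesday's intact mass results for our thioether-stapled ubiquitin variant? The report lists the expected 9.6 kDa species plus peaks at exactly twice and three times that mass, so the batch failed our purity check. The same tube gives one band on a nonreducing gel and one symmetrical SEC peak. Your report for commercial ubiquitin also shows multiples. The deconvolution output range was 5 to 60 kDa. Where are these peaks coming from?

They are almost certainly deconvolution harmonics. A dimer with twice the charge has the same m/z as the monomer, so a 5 to 60 kDa window lets the software create peaks at 19.2 and 28.8 kDa. Your gel, SEC and the multiples in commercial ubiquitin all support this.

To confirm it from the existing data:

- Reprocess both samples over 7 to 13 kDa and check that monomer accounts for all the main raw peaks, since narrowing alone would also hide real oligomers.
- Look between the monomer charge states. A real dimer would give odd-charge ions, such as 15+ near m/z 1,280.

If those are absent, the report should be reissued and the batch passed. Weak ones that fade on dilution indicate association during electrospray, which is no reason to fail it either.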